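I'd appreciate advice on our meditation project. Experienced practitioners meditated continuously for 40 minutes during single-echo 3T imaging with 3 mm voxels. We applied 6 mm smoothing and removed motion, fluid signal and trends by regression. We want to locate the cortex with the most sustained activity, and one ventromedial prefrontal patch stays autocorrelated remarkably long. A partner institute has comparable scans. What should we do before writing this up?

Regress temporal signal-to-noise ratio (tSNR) out of your voxel decay times, repeat that separately on your partner's scans, and correlate what remains of the two maps. For tSNR, use the temporal mean before denoising divided by the standard deviation. Although noise is usually expected to shorten autocorrelation, weak signal above the sinuses can fluctuate slowly and pass for sustained activity. Results differ among groups, so inspect your own scatterplot of decay versus tSNR. Feature the patch only if it survives in both datasets, and acknowledge that replication cannot establish a neural source.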